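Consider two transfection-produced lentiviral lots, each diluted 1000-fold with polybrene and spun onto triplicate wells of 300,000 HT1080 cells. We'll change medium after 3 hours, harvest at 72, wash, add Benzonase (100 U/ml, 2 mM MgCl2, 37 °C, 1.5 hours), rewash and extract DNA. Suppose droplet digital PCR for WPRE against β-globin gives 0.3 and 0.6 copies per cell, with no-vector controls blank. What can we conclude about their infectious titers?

Leftover transfer plasmid deserves a rough calculation, because it carries WPRE and your no-vector wells cannot reveal it. A stock containing 10–1,000 ng/ml has about a billion to a hundred billion copies per ml, so 1 ml of your dilution delivers a million to a hundred million. By harvest you should have around two million cells, holding 0.6–1.2 million measured copies. The medium change and washes plausibly remove a hundredfold to a thousandfold, and 90 minutes of Benzonase with magnesium should remove at least another hundredfold of what is accessible. That leaves about ten thousand copies at worst, or 1–2% of the signal. Internalised plasmid escapes the nuclease, but around a percent of even the highest input would have to enter and survive three days to explain your result. That is unlikely, and a reverse-transcriptase inhibitor control would confirm it.

Saturation is not a concern at these levels. Means of 0.3 and 0.6 correspond to about 26% and 45% of cells carrying vector, and PCR counts multiple copies in one cell individually. Cell division copies proviruses along with β-globin, so the starting cell number is the right multiplier.

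Some unintegrated vector DNA will remain at 72 hours, so stable titers may be somewhat lower. It should affect similar lots similarly, leaving their ratio intact.

You can conclude that the second lot has about twice the infectious titer of the first under these conditions. Provided your per-cell figures already allow for β-globin copy number, multiplying by 300,000 cells and the 1000-fold dilution gives 9 × 10^7 and 1.8 × 10^8 transducing units per ml for a 1 ml inoculum. For any other volume, divide those figures by the millilitres of diluted vector added per well. Quote them as 72-hour HT1080 titers with polybrene and spinoculation.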